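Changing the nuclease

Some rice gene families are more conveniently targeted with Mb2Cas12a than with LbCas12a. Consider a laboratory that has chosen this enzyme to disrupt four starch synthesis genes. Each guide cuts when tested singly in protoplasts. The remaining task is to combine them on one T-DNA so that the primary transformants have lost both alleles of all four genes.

Most workers would first string repeats and spacers behind a strong promoter, perhaps add a ribozyme at either end, and let the enzyme release its guides. In stably transformed rice, however, this arrangement can leave intact alleles in most plants. The ability to process an array does not guarantee thorough editing.

The preferred construction has two features, neither sufficient alone. The guides have a strong Pol II promoter separate from that of the nuclease, and each crRNA lies between its own hammerhead and HDV ribozymes. Clone the four units individually, then join them by Golden Gate assembly. With Mb2Cas12a, a majority of lines can be fully biallelic, although some incomplete ones should be expected.

The ranking of layouts derives mainly from LbCas12a, lacks an established mechanism, and varies among laboratories. Verify it with matched spacers in 30 or more independent lines per layout. Sequence all targets, find the fraction f biallelic throughout, and plan at least ln(0.05)/ln(1-f) lines for a 95% chance of recovering one.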